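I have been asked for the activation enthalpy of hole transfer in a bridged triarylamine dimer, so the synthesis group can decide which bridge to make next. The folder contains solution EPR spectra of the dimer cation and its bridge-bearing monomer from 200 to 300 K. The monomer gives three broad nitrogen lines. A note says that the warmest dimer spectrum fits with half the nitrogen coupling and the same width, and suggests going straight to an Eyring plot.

The slope will only be as good as my rates, and those broad lines must conceal aromatic proton couplings. Hopping averages them, so I cannot treat them as constant broadening. The warm fit does not reassure me: proton narrowing and finite-rate broadening could cancel well short of the fast limit. A rate error that varies with temperature would distort the enthalpy.

I will first request frozen-solution ¹H ENDOR of both cations, confirm that they match, and check DFT couplings by simulating it. The largest isotropic proton couplings then join nitrogen in the exchange model. At each temperature I will refit the monomer's residual width with exchange negligible, so protons are counted once, and then fit only k to the dimer.

I also need near-infrared spectra to check that hopping applies, and a similarly sized delocalized dimer to flag temperatures spoiled by tumbling. Only then will I plot ln(k/T) against 1/T, whose slope is −ΔH‡/R. The expected bias rests mostly on theory, so I will calculate the enthalpy without protons as well.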